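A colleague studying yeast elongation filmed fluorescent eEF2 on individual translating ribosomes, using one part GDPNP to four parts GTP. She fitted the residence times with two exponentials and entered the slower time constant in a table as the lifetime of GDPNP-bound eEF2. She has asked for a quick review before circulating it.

Repeat the measurement at three or more GDPNP:GTP ratios, holding total nucleotide constant, and fit the slow lifetime and slow fraction freely at each, correcting for bleaching. Bacterial EF-G appears to escape stalls by swapping GDPNP for GTP without leaving the ribosome, so extra analog makes stalls several times longer as well as more frequent. Whether eEF2 does this needs its own test, which one mixture cannot provide. If only the fraction climbs, her entry stands. If the lifetime climbs too, exchange is supported, and the table must give each lifetime with its ratio.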